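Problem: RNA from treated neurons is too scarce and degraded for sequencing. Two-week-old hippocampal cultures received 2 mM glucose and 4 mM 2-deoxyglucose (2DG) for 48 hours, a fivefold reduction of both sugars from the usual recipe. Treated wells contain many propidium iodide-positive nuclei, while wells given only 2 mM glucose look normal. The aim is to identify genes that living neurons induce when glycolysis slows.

Remedy: Restore 10 mM glucose with 20 mM 2DG before changing the extraction. Lowering both sugars can increase death even though the ratio is preserved and there is less inhibitor. Glucose that sustains neurons by itself may be inadequate alongside 2DG, so these libraries could largely reflect injury. Safe limits are not well established, so compare 10/20, 5/10 and 2/4 mM against matching glucose with mannitol replacing 2DG. Sequence only a condition that still inhibits glycolysis and whose dead fraction at 48 hours (propidium iodide-positive over Hoechst-positive nuclei) matches its control.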